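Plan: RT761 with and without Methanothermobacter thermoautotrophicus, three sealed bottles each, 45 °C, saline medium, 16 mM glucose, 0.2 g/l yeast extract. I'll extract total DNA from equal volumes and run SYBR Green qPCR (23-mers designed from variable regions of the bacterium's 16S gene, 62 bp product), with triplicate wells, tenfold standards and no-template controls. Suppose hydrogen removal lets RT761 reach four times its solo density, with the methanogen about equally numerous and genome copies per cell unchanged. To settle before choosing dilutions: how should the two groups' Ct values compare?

Besides holding more RT761, the coculture extracts contain methanogen DNA, so any signal from it would not cancel between groups. SYBR Green would report an unintended product, but shifting Ct by even one cycle would require as much signal as the true target gives. An equally numerous archaeon, badly mismatched to two 23-mers from bacterial variable regions, is very unlikely to supply that. Unamplified genomic DNA adds only baseline fluorescence, which is subtracted.

Primer dimers would matter most in the sparser solo samples, narrowing the gap, and could resemble a 62 bp product. However, they generally appear late, whereas grown cultures provide abundant template. The no-template controls will show the available margin.

Extraction recovery must also be similar. Both groups share the medium and the target organism, and the extra biomass is unlikely to saturate an ordinary extraction. Poor lysis of the methanogen would not affect the RT761 count.

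The cocultures should therefore cross threshold about two cycles earlier than the solo cultures, or about 2.2 cycles at 90% efficiency. The same dilution will suit both groups, with 1:10 or 1:100 a reasonable start, provided both fall within the standards and well ahead of any no-template signal.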